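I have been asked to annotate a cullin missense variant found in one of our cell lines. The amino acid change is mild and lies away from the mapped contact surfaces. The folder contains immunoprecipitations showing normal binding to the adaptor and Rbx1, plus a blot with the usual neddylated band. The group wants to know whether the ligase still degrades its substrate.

I should measure adaptor–substrate binding with the variant present before writing "neutral." Even a mild scaffold change can apparently weaken that binding and abolish degradation while assembly looks normal. I will express vector, wild type or variant at matched levels and compare substrate abundance, then briefly block the proteasome and compare substrate recovered per adaptor pulled down. I will also deplete cullin and adaptor separately. If substrate rises in wild-type lines but not ours despite good depletion, our pathway is probably already inactive. The precedent is thin, so these measurements must decide.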